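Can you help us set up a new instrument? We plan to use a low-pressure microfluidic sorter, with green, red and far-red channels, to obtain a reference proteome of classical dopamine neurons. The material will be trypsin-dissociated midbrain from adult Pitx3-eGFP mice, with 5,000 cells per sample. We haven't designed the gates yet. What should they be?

So far, only one promoter vouches for your cells, and lysis will erase any chance of telling them apart. Promoters often work in populations that their original testing overlooked. The supposedly neuronal synapsin promoter, for example, can drive a delivered gene in the sensory hair cells of gerbil ears, possibly because of high local dosing.

Your overlooked population is Pitx3-positive neurons with little dopamine transporter. About half are non-dopaminergic, so a green gate would be expected to dilute dopamine enzymes and add proteins from glutamate and GABA neurons.

With papain and conventional sorting, Dat-low cells can grow from around a tenth of the labelled population to over half, probably because long-projecting dopamine neurons are fragile. Your enzyme and sorter might change that proportion, but the unwanted cells will still be green.

Breed in a Dat-Cre-driven red reporter. Gate on scatter, singlets and live nucleated cells, then require both colours, and report that Th-positive, Dat-low subtypes are left out. Before committing samples, score TH and Slc6a3 in individual cells from green-only and double-positive aliquots, and set both against age-matched sections that take in the midline.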